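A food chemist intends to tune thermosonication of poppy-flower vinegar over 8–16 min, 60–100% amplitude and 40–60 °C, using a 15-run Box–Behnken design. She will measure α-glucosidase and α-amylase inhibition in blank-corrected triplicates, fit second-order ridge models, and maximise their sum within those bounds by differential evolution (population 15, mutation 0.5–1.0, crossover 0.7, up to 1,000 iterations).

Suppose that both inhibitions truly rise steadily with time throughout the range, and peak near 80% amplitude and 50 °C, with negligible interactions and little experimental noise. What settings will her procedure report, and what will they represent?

A three-factor Box–Behnken design tests each factor at three levels, which is enough to estimate linear, squared and pairwise interaction terms. Each ridge model is therefore a quadratic surface, and the sum of the two is another quadratic. Differential evolution searches that fitted surface by combining candidate settings and keeping improvements, always within the stated bounds.

A search can in principle become trapped at a local optimum, which would make the answer depend on the algorithm. That requires a surface with competing peaks, and this one has none. With negligible interactions, it separates into a rising function of time, a single arch in amplitude and a single arch in temperature. Every uphill path leads to the same point. The population and iteration limit are ample for such a simple problem, and a fine grid or a gradient method would give essentially the same answer.

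Ridge shrinkage flattens the fitted surface somewhat, but with factors coded about their centres, peaks near the middle of the ranges stay near the middle, and the time trend stays positive. Because both inhibitions favour the same conditions, adding them involves no real trade-off.

Her procedure will report about 16 min, 80% amplitude and 50 °C. These are the settings with the highest predicted combined inhibition within the region studied and, under the stated assumptions, they are also close to the true best settings in that region for each enzyme. The amplitude and temperature are real interior optima. The time is simply the upper limit she allowed, with inhibition still rising there, so she should describe 16 min as the best time within 8–16 min. Finding where the benefit levels off would take runs at longer times.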